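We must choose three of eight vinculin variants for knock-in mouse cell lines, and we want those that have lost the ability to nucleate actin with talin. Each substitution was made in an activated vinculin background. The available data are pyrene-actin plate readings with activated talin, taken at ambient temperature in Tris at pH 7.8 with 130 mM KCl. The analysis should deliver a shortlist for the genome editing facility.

Ordinarily, variants that fail to accelerate assembly would be shortlisted, but high salt in cool, alkaline buffer can silence functional complexes too.

Selection will instead use new measurements with temperature, pH and salt set jointly to 37 °C, 7.0 and 100 mM KCl, since warmth and lower pH favor assembly. Every variant and the parent will also be checked for activity in 25 mM KCl at 20 °C and pH 7.8. Scores will be peak slopes divided by matched actin-only slopes. A variant qualifies as inactive only if it scores near one in both conditions while the parent stimulates assembly.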